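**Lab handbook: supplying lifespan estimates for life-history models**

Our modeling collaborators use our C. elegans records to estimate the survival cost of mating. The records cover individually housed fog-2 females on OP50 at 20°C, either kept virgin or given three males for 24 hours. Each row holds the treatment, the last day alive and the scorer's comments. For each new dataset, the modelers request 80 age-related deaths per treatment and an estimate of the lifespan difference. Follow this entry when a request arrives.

1. **Enroll 200 females per treatment, plus spares for failed crosses.** This is 80 / 0.40. Only 40–45% are likely to die of old age, so the small surplus used for hermaphrodites will not fill the request.
2. **Agree on definitions, then date and classify every loss.** Vulval rupture can eliminate over half of virgins, while wall desiccation claims about 1%. Mated females seldom rupture, but around half undergo internal hatching because reproduction continues while egg laying fails.
3. **Verify retention with a full-lifespan pilot.** Results elsewhere are mixed, and stopping early can overlook late ruptures. Replace 0.40 with our own value for each treatment.
4. **Send a table of exclusions by cause and treatment.** Matching totals look reassuring even though the groups have been filtered in different ways.
5. **Provide two estimates.** Label the first as conditional on avoiding rupture and hatching, and count both events as deaths in the second. Ask the modelers to run both, because censoring so many animals may distort the apparent cost of mating.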